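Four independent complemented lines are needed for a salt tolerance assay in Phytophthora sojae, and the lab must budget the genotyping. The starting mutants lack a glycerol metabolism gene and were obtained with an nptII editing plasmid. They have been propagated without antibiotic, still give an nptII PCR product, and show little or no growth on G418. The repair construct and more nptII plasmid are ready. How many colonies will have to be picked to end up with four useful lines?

Colonies on G418 have two sources. Let T be the number that acquired fresh nptII and B the number surviving through the old copy. The genuine fraction is g = T/(T + B). If a fraction e of genuine transformants is correctly edited, and a fraction x of those expresses the gene, four lines require about 4/(g × e × x) colonies.

One might expect the silent copy to suppress the new one, making T zero, but fresh nptII still confers resistance. The decisive term is B, which depends on expression and cannot be read from genomic PCR. Partial silencing makes B large and inflates the workload. Complete silencing makes it negligible.

So choose a mutant with no growth whatever on 50 μg/ml G418 and no nptII transcript by RT-PCR, controlled with actin and a resistant line. Evidence across recipients is sparse, so measure B directly: protoplasts without plasmid must regenerate well off the drug and give no colonies on it.

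Then g is approximately 1, leaving 4/(e × x). Estimate both fractions from your first batch. If they were one third and one half, you would pick about 24 colonies.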